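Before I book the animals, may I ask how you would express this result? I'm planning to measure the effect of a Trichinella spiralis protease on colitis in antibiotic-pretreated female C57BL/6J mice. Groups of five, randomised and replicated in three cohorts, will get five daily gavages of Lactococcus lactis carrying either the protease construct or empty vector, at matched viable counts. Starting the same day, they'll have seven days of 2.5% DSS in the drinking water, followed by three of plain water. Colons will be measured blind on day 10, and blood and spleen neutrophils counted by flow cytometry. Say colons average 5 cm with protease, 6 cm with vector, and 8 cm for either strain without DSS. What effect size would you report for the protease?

The useful comparison is protease against empty vector under DSS, since those groups share the antibiotics, gavage and bacterial load. Your DSS-free groups then show whether the construct shortens the colon by itself. Both average 8 cm, so it doesn't, and you have a common baseline.

One thing I considered is that mice set their own DSS dose by drinking, so a construct that increased thirst could mimic a worsening of colitis. However, explaining half again as much shortening would probably take a substantial, sustained rise in intake, roughly tens of percent. Both groups receive the same organism in the same way, and nothing here suggests that the protease would make them drink that much more. Sicker mice also tend to drink less, which would narrow your difference. Weighing the bottles by cage is an easy check, but I wouldn't discount the result on these grounds.

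I would report that the protease-expressing strain reduced day-10 colon length by 1 cm relative to vector in DSS-treated mice, from 6 to 5 cm, or about 17%. Alongside that, give the shortening from baseline: 3 cm (37.5%) with protease against 2 cm (25%) with vector. That is 12.5 percentage points more, or 50% greater DSS-induced shortening. Make the 1 cm your main figure, with a 95% confidence interval from the strain-by-DSS interaction, allowing for cohort and cage. A standardised effect size would need the standard deviations as well. The result supports aggravated colitis, with the neutrophil counts as separate evidence, but keep the 50% attached to shortening, because length is not a linear scale of overall disease severity.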